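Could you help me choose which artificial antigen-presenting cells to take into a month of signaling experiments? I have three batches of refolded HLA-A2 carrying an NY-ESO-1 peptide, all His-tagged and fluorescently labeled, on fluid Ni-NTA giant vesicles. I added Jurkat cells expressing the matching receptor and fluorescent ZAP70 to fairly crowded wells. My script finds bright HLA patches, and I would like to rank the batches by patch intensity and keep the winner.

Your ranking depends on what made each patch. Class I complexes prepared like yours can bind vesicles to one another and accumulate at the junctions without any receptor. In crowded wells, your script could simply select the stickiest batch. I would proceed as follows, giving the first two steps priority.

1. Image every batch without cells, at the loading you intend to use. If that is undecided, start with 1.25–2.5 pmol protein per roughly 1.6 µg lipid in 200 µl for 30 minutes.
2. At vesicle junctions, calculate R = I(contact) / [I(free A) + I(free B)] from background-subtracted means. Two overlapping coats give 1, and higher values indicate self-binding, provided a lipid dye remains near 1. Compare means from at least three vesicle preparations.
3. In parallel, run CD58 alone as the negative control and CD58 vesicles with CD2 vesicles as the positive. Label mixed populations differently and score like and unlike pairs separately.
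4. Photograph existing patches before the cells go in, since a cell arriving beside one can appear to have caused it. Dilute the vesicles until most are isolated and evenly coated.
5. At each cell contact, divide HLA intensity by the free-membrane intensity of that single vesicle. Keep its junctions with other vesicles out of both regions.
6. Test a weaker peptide on HLA-A2 at matched loading. Real recognition should give more enrichment and ZAP70 recruitment with the stronger peptide.

Choose your batch on those cell-contact measurements. A self-binding batch can still support affinity-dependent recognition, so do not reject it for that alone.

The evidence for self-binding comes from a single laboratory, and refolding, dye or aggregates could contribute. If the cause affects your choice, compare freshly size-excluded protein and mostly unlabeled protein, and titrate the coating density.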